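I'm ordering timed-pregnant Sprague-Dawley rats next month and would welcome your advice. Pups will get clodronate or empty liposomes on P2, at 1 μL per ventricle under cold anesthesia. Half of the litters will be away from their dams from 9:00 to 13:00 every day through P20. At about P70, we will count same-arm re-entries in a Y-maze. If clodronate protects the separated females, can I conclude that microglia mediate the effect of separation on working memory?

That conclusion would pin on separation a deficit measured only in rats that were also chilled, injected and exposed to liposomes. On P2, even empty liposomes alter microglia, leaving a smaller amoeboid percentage than saline does a day later. Whether that contributes to the adult deficit is still unknown.

Begin with frontal cortex collected 24 hours after saline or empty liposomes. Count the percentage of unbranched cells, because mean branching hides the shift. This checks vehicle activity only.

The essential step is to expand the behavioral cohort to eight groups, with uninjected, saline, empty liposome and clodronate animals in each rearing condition. Order enough dams to test interactions in females, since males don't show this deficit. Postponing injection to P10 is no shortcut, as clodronate then reduces adult females' spontaneous alternation by itself.

If separation does clearly more harm with empty liposomes than with saline, change to a depletion method without liposomes. If the harm is similar, use the uninjected groups to judge the procedure. Write that separation is sufficient only if it also raises re-entries in uninjected females.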